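An assay undercounts whenever its signal needs more than the process under study. Heart muscle cells made from human stem cells provide an example. A stimulant can strongly induce genes associated with enlargement while cell area stays unchanged, possibly owing to the cells' flat, immature form. Measuring size therefore discards compounds to which the cells really respond.

Consider a case from animal behaviour.

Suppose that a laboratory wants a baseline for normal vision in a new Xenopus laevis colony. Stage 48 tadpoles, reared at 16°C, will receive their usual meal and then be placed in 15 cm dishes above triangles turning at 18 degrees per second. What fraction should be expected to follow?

Here too, receiving a stimulus counts only if a physical response ensues, so the score can fall while reception is intact. Sight stands in for gene induction, and swimming for growth. The observed fraction is the fraction scorable multiplied by the fraction of those that follow. Satiety probably lowers the first term, by an unknown amount, so a healthy colony could approach the roughly 40% that blind animals score by chance.

The cells need another readout, but tadpoles can be prepared differently. Experience favours 24 hours in clean medium without food, even though avoidance training requires feeding before and throughout. Test unfed, and restore meals immediately afterward. Roughly 80% should then follow. If far fewer do, count motionless animals and look for leftover food.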